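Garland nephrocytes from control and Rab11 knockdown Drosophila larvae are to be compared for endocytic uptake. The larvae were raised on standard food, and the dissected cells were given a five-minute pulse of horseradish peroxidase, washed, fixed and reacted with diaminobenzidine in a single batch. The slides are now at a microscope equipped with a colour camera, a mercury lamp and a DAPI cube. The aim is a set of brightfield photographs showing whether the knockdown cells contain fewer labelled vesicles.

These slides can be photographed directly in ordinary brightfield.

Nephrocytes need extra treatment at the microscope when the tracer is dietary silver nitrate. Silver inclusions in fixed cells can be merely yellowish, so every sample is first given an equal ultraviolet exposure, about 10 seconds through the DAPI cube, to turn them brown. Here the tracer is peroxidase, and the larvae received no silver. The diaminobenzidine reaction has already deposited a stable brown product, so the mercury lamp can stay off.

Set up Köhler illumination and take a white balance from an empty part of the slide. Choose the camera exposure on a control cluster, making sure that the background is not saturated, and keep those settings for both genotypes. Record several focal planes per cluster, because the vesicles lie at different depths. Include cells that went through the staining reaction without the peroxidase pulse, to reveal any endogenous activity. Then count labelled vesicles per cell on coded images, and compare the genotypes using the larva as the unit of replication.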